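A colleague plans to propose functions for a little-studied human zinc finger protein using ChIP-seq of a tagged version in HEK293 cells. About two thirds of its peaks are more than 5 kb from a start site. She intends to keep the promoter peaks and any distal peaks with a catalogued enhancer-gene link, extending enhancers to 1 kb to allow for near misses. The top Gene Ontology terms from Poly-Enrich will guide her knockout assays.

The plan needs two changes. The more important is to assign every unlinked distal peak to the gene with the nearest start site, after applying the supported links. Excluding those peaks sounds rigorous, but without them a map is not significantly better than assigning everything by proximity. With an unfamiliar protein, she would have little way to notice which functions went missing.

The second is to leave the enhancers at their original size. Once the leftovers are included, 1 kb padding worsens recovery of functions far more often than it improves it. Her promoter peaks should stay in, assigned to their nearest genes.

Why should peaks with no supporting link help? They complete the coverage and make the analysis more sensitive. Most likely the catalogs miss many real connections, so filtering removes true signal. It is also possible that the gain comes merely from counting more peaks, which is why it confirms no individual target.

She should make both changes before running the enrichment, then choose her knockout assays from the resulting terms.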